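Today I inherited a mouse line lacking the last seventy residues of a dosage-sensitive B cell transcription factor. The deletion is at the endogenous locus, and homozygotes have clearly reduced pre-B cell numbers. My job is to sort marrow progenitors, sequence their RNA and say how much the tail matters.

Even this obvious defect could be an underestimate, because losing a regulatory tail can double or triple the weakened protein. I will import a null allele immediately and breed Δ/+ to +/− for Δ/− mice, alongside homozygotes.

Before sequencing, I need intracellular flow on stage-matched cells, with an antibody against a retained region. Geometric means give me (mutant − null)/(wild type − null). I will compare wild type with whichever of Δ/− and Δ/Δ scores closest to one, keeping +/− as a dosage control. The precedent is a single factor, so I cannot assume which will win.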